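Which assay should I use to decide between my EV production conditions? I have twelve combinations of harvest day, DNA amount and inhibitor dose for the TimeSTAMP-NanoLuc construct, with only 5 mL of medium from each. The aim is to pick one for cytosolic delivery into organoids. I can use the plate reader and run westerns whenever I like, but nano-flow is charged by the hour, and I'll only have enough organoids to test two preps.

Screen all twelve by protease-protected NanoLuc activity, then use westerns to choose the two with the most released cargo. Luminescence alone can't distinguish free from tethered enzyme. Include a condition without inhibitor if you haven't already. TimeSTAMP appears to cut slowly enough to load without it, while EVs made with the drug may be bright but almost entirely uncleaved.

1. Clear the medium at 300 g and 2,000 g, then concentrate and wash on 100 kDa filters to equal volumes, around 150 µL. Skip any release incubation, since little more cleavage is likely after isolation, even with washing. Record producer viability, because dying cells leak NanoLuc.
2. Compare small aliquots untreated, with proteinase K, and with proteinase K plus 0.1% Triton. Start with 100 µg/mL for 30 minutes at 37°C, stop with PMSF, dilute and read. The detergent sample should approach background; otherwise digest longer. Rank by protected signal per mL of medium.
3. Blot the best four to six for NanoLuc after protease treatment, including your best drug-free prep even if it ranks lower. Choose by the amount of free cargo, using percentage cleaved as the tiebreaker.
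4. Remake the best two at scale and compare them on organoids at equal protected activity.

Skip nano-flow unless you need particle counts for the finalists. If you have a cell line handy, test the shortlist there first, using gentle digitonin fractionation to estimate cytosolic delivery. Whole-organoid luminescence also counts bound and endosomal vesicles, and without a fusogen such as VSV-G, those may account for most of the signal.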